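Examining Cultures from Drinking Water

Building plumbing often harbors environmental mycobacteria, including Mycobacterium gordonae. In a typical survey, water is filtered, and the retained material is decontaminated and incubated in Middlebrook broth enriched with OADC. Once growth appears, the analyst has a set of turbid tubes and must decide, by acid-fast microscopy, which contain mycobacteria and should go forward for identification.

The decision is reliable only if the cells stay on the slide. A broth smear fixed by heat alone sheds much of its material during staining, even though the medium contains about 0.5% albumin. Subsequent exposure to UV-C converts that albumin into a good adhesive. Cross-linking of the protein is the likely explanation, although it is unproven.

Spread one drop thinly over an area 1 cm wide and allow it to dry fully. After 2 hours at 65°C, place the uncovered slide face up in a UV-C crosslinker for 10 minutes at approximately 3.5 mW/cm². A laboratory without one can use a closed biosafety cabinet's germicidal lamp for at least 4 hours. Staining then proceeds normally, with the usual precautions for live cells.

The retained film looks hazy, stains a deeper red and holds more debris. Sterile medium also leaves haze, so only microscopy confirms retention, and an uninoculated control is needed. Because UV can reduce acid-fastness, scanty cultures and direct water concentrates require their own validation.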